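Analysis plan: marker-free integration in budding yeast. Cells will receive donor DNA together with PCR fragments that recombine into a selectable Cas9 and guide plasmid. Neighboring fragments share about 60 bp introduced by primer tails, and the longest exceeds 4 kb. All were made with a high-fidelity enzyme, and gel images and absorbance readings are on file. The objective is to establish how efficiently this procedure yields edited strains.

Fragment acceptance will depend on a test of the termini. Long amplicons can lack an overlap while appearing normal by size and concentration, and yeast can form a selectable circle that omits them.

Each purified fragment will be diluted and re-amplified using roughly 20-nucleotide primers matching its outermost bases. Tailed primers are excluded because they regenerate lost sequence. Controls will be a template-free reaction and, where available, a correctly assembled plasmid. Failure of both fragment and positive control invalidates the test. Failure of the fragment alone triggers fresh amplification from the source template with a different polymerase, even a less accurate one, followed by retesting.

Transformations will contain about 50 fmol of each accepted plasmid fragment and 500–1000 ng of each donor. Efficiency will be reported as edited colonies divided by all colonies scored.

Some unedited background is expected, since acceptance does not show that every molecule is complete. Because evidence for truncation is limited and indirect, all plasmid junctions will be tested in unedited colonies. A fragment whose flanking junctions are repeatedly absent will be remade. Plasmids intended for reuse will be sequenced.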